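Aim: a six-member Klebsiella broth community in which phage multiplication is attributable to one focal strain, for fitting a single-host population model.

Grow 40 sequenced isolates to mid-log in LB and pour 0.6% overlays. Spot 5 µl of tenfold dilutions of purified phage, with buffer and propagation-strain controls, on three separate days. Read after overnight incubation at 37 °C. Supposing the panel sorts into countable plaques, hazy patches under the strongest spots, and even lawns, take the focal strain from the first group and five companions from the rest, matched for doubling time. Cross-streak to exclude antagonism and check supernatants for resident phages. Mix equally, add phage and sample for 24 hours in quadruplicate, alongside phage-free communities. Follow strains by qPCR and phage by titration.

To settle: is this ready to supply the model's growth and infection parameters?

Your model requires that every new phage particle comes from the focal strain, so the question is whether the spot test can establish that for five companions. Several other risks are already covered. The supernatant checks address resident phages that could contaminate titres, cross-streaking addresses strong antagonism, and the phage-free communities will reveal competition that matched doubling times miss. Purifying the phage also makes carried-over bacteriocins an unlikely cause of clearing.

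The difficulty is that "the rest" combines hazy patches with even lawns. Haze under concentrated phage could reflect capsule digestion by a depolymerase, killing without progeny, or productive infection too inefficient to form plaques. Plaques require repeated rounds of infection before the lawn matures, so a strain with slow adsorption or a small burst can score negative yet release phage in mixed broth. Repeating the spots will reproduce that ambiguity. Even lawns are safer, although capsule and receptor expression can differ between agar and liquid.

This matters because amplification on the focal strain could expose companions to concentrations resembling your strongest spots. They might then produce phage, die, or remove particles by adsorption. Titration cannot identify which host made a particle, and qPCR can count DNA from dead cells. The model could therefore fit well while absorbing companion effects into the focal strain's burst size and adsorption rate.

I am fairly confident that the plan risks biased parameters as written, although any particular companion may prove inert. I would make one change, which is to qualify companions in broth before assembling the community, starting with the even-lawn isolates. Challenge each alone under community conditions, at both the starting and expected peak phage concentrations, and follow growth and free phage from the first minutes through 24 hours. Compare these with cell-free phage, uninfected cultures and the focal strain. Keep only companions showing no amplification, appreciable phage removal or growth suppression, then run the community as planned.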